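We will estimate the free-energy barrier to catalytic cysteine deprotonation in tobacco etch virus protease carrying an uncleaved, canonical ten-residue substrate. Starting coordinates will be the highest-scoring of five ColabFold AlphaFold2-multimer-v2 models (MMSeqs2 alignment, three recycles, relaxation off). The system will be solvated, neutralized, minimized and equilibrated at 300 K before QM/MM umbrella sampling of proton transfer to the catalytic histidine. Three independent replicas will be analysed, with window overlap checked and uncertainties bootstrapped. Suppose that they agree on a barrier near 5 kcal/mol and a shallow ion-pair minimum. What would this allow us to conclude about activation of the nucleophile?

All three replicas inherit one predicted structure, so a misplaced peptide would be a shared error that their agreement could not reveal. To matter, it would have to shift the substrate register or alter the geometry and hydration of Cys151 and His46. That is unlikely here. The canonical sequence is anchored by well-defined specificity pockets, and peptide-bound crystal structures of this protease have long been available, making it a favourable prediction target. Minimization and equilibration should remove the small clashes left by omitting relaxation. An overlay with a crystallographic complex is sufficient confirmation.

The profile compares a neutral pair with a thiolate–imidazolium pair in the same protein. Errors from distant regions largely cancel, but electronic-structure errors cancel less well because only one state is charge-separated. With a suitable QM treatment, a rough uncertainty of 2 to 3 kcal/mol is plausible, and bootstrapping will not capture it. This could substantially change the ion-pair population. However, a 5 kcal/mol barrier corresponds to transfer on roughly a nanosecond timescale, whereas turnover takes seconds, equivalent to about 18 kcal/mol. The error would have to exceed roughly 10 kcal/mol to make deprotonation rate-limiting.

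The result would therefore support the straightforward reading that His46 can readily deprotonate Cys151 in the substrate-bound enzyme, and that this transfer is unlikely to limit turnover. A shallow ion-pair minimum lying above the neutral state describes a short-lived, minor reactive species in rapid equilibrium with the thiol. If it lay 3 to 4 kcal/mol higher, for example, its population would be roughly 0.1 to 1%, and that cost would contribute to the overall barrier for attack. The nucleophile is thus accessible without being permanently ionized. Whether substrate binding promotes this activation, or whether attack is concerted with transfer, would require a substrate-free profile or an added attack coordinate, respectively.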